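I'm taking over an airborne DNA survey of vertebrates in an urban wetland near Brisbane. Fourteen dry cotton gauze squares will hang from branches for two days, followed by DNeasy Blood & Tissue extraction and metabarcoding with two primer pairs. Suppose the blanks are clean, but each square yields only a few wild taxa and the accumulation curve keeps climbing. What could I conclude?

Sparse detections make me wonder about a collector that goes into the tube with its catch. A surface that traps well may hinder extraction or amplification, making a rich site look poor. That may be why paraffin gauze yields short lists, and why adhesive plate seals give off-target bands.

But that explanation needs a poorly matched collector and kit. Mine are uncoated cotton and DNeasy, the best-supported pairing for just this habitat and exposure. Wildlife detections are sporadic even when it is working well.

I would therefore read the curve in the ordinary way: there are more taxa to find, and those missing aren't shown to be absent. I'll keep the method, report the list as a minimum, and add collectors while the curve still rises.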